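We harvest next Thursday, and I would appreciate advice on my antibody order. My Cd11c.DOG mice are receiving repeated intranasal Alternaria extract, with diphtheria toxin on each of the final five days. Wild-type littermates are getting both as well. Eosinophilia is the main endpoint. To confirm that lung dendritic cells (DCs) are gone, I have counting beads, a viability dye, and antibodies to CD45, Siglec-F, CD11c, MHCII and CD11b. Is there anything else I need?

The standard check is to look for fewer MHCII+CD11c+ or CD11b+ DCs, but on your schedule it could make good depletion look like none. With daily toxin in inflamed lung, CD64+ inflammatory DCs can accumulate above control levels and refill both gates as conventional DCs disappear.

Order XCR1, Mgl2, CD26 and CD64, plus MerTK and Siglec-H. Identify macrophages from MerTK, Siglec-F and CD64 in combination, so that CD64+ DCs stay in the analysis. Gate XCR1+ cDC1s, then separate CD11b+ cells into CD26-low CD64+ inflammatory DCs and CD26-high cDC2s. Place the Mgl2+ cDC2 boundary using challenged littermates.

Your proof is the loss of cDC1s and Mgl2+ cDC2s, each calculated as 1 − (mean count in transgenics / mean count in littermates). Graph subset numbers and percentages with the totals. The offset is not established for Alternaria, so see whether gains and losses cancel, counting leftover cells too.

Plasmacytoid DCs and alveolar macrophages should also drop. Worry about the injections if they and cDC1s survive, and remember the macrophage loss when interpreting eosinophilia.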